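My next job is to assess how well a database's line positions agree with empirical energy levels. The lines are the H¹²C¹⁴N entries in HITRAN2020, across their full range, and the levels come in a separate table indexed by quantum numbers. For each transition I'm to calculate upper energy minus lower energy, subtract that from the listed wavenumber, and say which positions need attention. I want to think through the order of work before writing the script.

A quick join would condemn a great many good positions. Roughly two in five fully assigned lines in this set have the wrong branch, so their labels lead to the wrong upper J. With rotational neighbours about 3J cm⁻¹ apart, I'd see a miss of around 45 cm⁻¹ at J = 15 for a perfectly good wavenumber. Clipping those residuals would throw away sound lines, and substituting my predictions would spoil them.

The positions, intensities and lower states are intact, so I'll let those establish which transition each line is.

First, I'll use the reference attached to each line to identify where HITRAN got it. That means the 2014 ExoMol list in nearly all cases. Lines with incomplete assignments go into a separate file.

Second, I'll make sure both lists state intensity at one temperature and treat isotopic abundance alike.

Third comes the match on which everything else depends. The lower-state assignments must be identical, the wavenumbers within 0.005 cm⁻¹, and the intensities within a factor of two. Branch, upper J and upper parity stay out of the key, or I'd simply bring the errors along.

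Fourth, wherever the parent's upper J differs, I'll rewrite the branch to suit it, using P, Q or R for a change in J of −1, 0 or +1. The few lines without a counterpart get a flag.

Fifth, I'll join the corrected labels to the energy table and compute residuals. This join gets no wavenumber window, because a window would remove the very disagreements I've been asked to find.

I expect the large residuals to vanish below 5500 cm⁻¹. Above that, some misses of 1–10 cm⁻¹ will remain, probably because the positions came from first-principles calculations. I'll deliver two tables, one of corrected labels and one of positions that still disagree after correction.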